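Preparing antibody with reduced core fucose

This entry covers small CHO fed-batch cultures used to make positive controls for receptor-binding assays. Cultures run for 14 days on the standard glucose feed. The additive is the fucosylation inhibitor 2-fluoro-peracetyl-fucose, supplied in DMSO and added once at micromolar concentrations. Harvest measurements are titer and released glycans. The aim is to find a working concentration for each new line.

1. Identify the additive's role. Precursors such as L-fucose and galactose can seem ineffective over full glucose yet work when substituted for much of it. That benefit varies among labs and may reflect dose or timing, so it needs checking against matched additions over full glucose. This compound is an inhibitor acting at micromolar levels, so ordinary bolus dosing applies.
2. Leave the glucose feed unchanged, because the inhibitor does not need to make up an appreciable share of fed sugar.
3. Add a twofold concentration series spanning the supplier's recommended range. Stock volume equals target concentration times culture volume, divided by stock concentration. Dose early, since antibody already secreted will keep its fucose.
4. Match DMSO in every culture, including controls, so that solvent effects are not attributed to the inhibitor.
5. Measure viability, titer and glycans. Subtract high-mannose species from total afucosylated species before normalizing, because they would inflate the complex afucosylation value.
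6. Adopt the lowest concentration that gives the required shift with acceptable yield. Verify it in each line, since sensitivity differs.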